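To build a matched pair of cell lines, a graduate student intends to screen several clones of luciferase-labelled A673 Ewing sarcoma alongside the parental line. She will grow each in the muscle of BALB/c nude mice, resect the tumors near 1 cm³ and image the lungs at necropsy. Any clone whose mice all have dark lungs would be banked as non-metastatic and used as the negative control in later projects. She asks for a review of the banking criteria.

The parental line itself could pass this test. From muscle, A673 reaches the lungs of roughly one in two untreated BALB/c nudes, forming microscopic deposits that show in tissue sections but not on luminescence images. A clone that behaves the same way would be banked under the wrong description, and every later comparison would inherit the error.

Her criteria should rest on histology. She should confirm that each line emits light, fix all lungs after imaging, and have hematoxylin and eosin sections scored with the same sampling for every clone. Normal-looking lungs must be included.

Results with this model are not uniform across labs, so about ten parental-line mice should go first, with images and slides compared animal by animal. If neither shows tumor even after further cutting, she needs to revisit the model, because a negative clone would then mean nothing.

Sections can also overlook deposits, at a rate that remains uncertain, so "poorly metastatic" is the safer name. She should bank a clone under that name only when its incidence on sections is clearly below the parent's.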